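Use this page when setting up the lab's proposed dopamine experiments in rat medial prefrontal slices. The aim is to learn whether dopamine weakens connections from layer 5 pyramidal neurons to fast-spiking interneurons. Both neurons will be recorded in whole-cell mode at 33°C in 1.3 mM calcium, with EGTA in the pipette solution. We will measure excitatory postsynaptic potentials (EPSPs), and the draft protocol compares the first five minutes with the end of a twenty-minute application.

Find out how untreated pairs behave before adopting that schedule. In rat somatosensory slices at 20–22°C, with 2 mM calcium and no pipette chelator, layer 5A pyramidal to fast-spiking EPSPs nearly double over 20–30 minutes because the recorded presynaptic cell releases more transmitter. It is uncertain whether this carries over to our area, temperature and solutions. If it does, the rise could cancel out inhibition by dopamine.

1. Record about five untreated pairs for 50 minutes, counting from pyramidal break-in. Begin promptly, because a long search for partners while holding that cell could make you miss the rise.

2. Evoke two spikes at 10 Hz every 7–10 seconds. This supplies EPSP size, failure rate and the paired-pulse ratio, which is the second EPSP divided by the first.

3. Reject any recording whose access resistance moves by more than 15%, since changing access can distort the measurements.

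4. Plot EPSP size against time, and compare all three measures between minutes 0–10 and 40–50. This determines the schedule. Growth with fewer failures and a falling ratio points to increasing release.

5. If you need to locate a rise, hold the interneuron for at least 45 minutes and patch a fresh connected pyramidal cell. In separate recordings, replace only the interneuron. The swap that restarts the rise identifies the responsible cell, though not the mechanism.

6. If untreated pairs stay level, use the draft protocol, because its early baseline is then a fair reference.

7. If they grow, report the first ten minutes separately, because later sweeps describe an altered synapse and can miss facilitation. Stimulate until the plateau seen in your plots, which takes about 30 minutes in the somatosensory preparation, and confirm that 50–100 further sweeps are flat. Then apply dopamine, and compare it with vehicle at matched times after break-in with matched stimulation.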